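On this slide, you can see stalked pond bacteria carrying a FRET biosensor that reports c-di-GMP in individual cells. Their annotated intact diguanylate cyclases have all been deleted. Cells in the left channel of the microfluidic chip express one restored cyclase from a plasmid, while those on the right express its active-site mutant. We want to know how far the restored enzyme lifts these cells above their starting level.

Add a channel of deletion cells carrying empty vector, grown and induced identically, and subtract their calibrated level from the active cells' level. Image empty-vector wild type too. Why won't the mutant do? Dead cyclase can push a nearly wild-type pool below detection, exaggerating your rise. And that pool can exist despite the deletions, because even a pseudogene may yield a working catalytic domain beyond its premature stop. The evidence is slim and labs disagree, so check your own cells, and test any suspect pseudogene by expressing it and deleting it.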